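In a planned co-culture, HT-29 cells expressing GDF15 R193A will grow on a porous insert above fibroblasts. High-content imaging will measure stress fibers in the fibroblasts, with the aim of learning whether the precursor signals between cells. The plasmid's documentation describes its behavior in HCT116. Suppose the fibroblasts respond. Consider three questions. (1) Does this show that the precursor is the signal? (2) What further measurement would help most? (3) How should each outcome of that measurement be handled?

1. It does not. The fibroblasts meet whatever the upper cells release, and documentation from HCT116 cannot specify that. R193A is known to reduce mature GDF15 and increase precursor in HCT116, LoVo and SW480 media, while leaving mature-sized protein in Caco-2 medium. HT-29 might resemble either pattern, and imaging cannot distinguish the forms.

2. Examine the medium from HT-29 itself. Grow parallel inserts expressing wild type or mutant, both with a C-terminal tag, and resolve their conditioned media together on a reducing blot. Detect the tag so that native GDF15 is excluded. Medium is the sample to take because the mature form mainly collects there in the four lines named above.

3. When both lanes contain a mature-sized band, the block is incomplete. Describe the mutant as processing-impaired at most, and do not assign the response to precursor alone. As a first attempt at explanation, inspect the full precursor, mature region too, for two arginines spaced by two residues, which gives candidates only. When wild type is cut but the mutant's product is negligible, proceed with it as a precursor source.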